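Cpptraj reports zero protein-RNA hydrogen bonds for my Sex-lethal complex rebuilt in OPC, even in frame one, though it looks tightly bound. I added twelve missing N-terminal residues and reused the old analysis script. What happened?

Most likely your script's residue masks now point at the wrong residues. Amber numbers residues sequentially from 1, so adding twelve at the N terminus shifts everything after them by twelve. If the RNA follows the protein, its old range now selects mostly or entirely protein. Cpptraj can accept that without complaint, and a search restricted to intermolecular bonds then finds nothing. OPC itself shouldn't affect how direct protein-RNA hydrogen bonds are detected.

Load the new topology and run `resinfo :*` to read off the real ranges, then run `resinfo` with your old RNA mask. If it lists amino acids, you have your answer. Replace P1-P2 and R1-R2 below with the correct protein and RNA ranges:

```
autoimage
hbond PtoR donormask :P1-P2&@N*,O* acceptormask :R1-R2&@N*,O* out p2r.dat avgout p2r_avg.dat
hbond RtoP donormask :R1-R2&@N*,O* acceptormask :P1-P2&@N*,O* out r2p.dat avgout r2p_avg.dat
run
```

You need both directions because each partner donates and accepts. Test on frame one first, where a tightly bound Sex-lethal complex should give plenty of bonds at the default cutoffs of 3.0 Å and 135 degrees.

If you still get zero, check these in order:

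- The script may still load the old topology. The added residues and OPC's fourth site change the atom count, which usually triggers an error with NetCDF but can scramble an ASCII trajectory. Use the topology that ran the simulation, or a matching stripped one.
- An old `strip` command may be deleting the RNA. A range that once kept the whole complex now cuts off its last twelve residues, so strip water and ions by name.
- The partners may be in different periodic images in the analysed file. Keep `autoimage` ahead of any fitting, and write out a PDB to see exactly what cpptraj sees.

Update every other numbered mask too, including RMSD fits, distances and any restraints reused during the simulation. Those can give believable numbers for the wrong atoms, and misplaced restraints could mean repeating the affected stages.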